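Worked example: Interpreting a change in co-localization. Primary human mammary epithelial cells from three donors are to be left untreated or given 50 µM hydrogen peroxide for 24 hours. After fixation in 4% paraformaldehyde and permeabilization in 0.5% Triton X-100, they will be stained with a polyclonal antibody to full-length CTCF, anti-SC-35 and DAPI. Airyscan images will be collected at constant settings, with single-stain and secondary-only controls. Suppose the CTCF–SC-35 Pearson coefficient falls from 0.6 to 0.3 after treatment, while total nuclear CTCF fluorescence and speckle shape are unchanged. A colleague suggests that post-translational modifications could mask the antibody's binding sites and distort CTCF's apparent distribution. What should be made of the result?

Consider what these cells go through. Peroxide enters within minutes, oxidizes thiols and causes some DNA damage, triggering signaling that can change CTCF's modifications and partners. Catalase, peroxidases and any pyruvate in the medium then clear most of it, probably within an hour or a few hours. At fixation, the cells are therefore living with the aftermath of a pulse. That affects how you describe the treatment, but a difference that persists at 24 hours is still a real response. Severe injury could also scramble nuclear organization, although retained CTCF signal and normal speckle shape argue against that at this modest dose.

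Your colleague's idea is reasonable in principle, because CTCF can be phosphorylated, SUMOylated and poly(ADP-ribosyl)ated, and a modification can block an epitope. However, a polyclonal antibody against the full-length protein generally recognizes several sites. To halve the correlation, masking would have to hide much of the speckle-associated CTCF at most of those sites. That should reduce total nuclear fluorescence, unless the hidden pool were very small or a gain elsewhere happened to compensate. A very small pool is an unlikely basis for a correlation of 0.6, and compensation requires an additional coincidence. Unchanged brightness also argues against the coefficient falling merely because the signal became noisier.

The paraformaldehyde cross-links proteins before Triton reaches them, so selective washout is unlikely, and both groups undergo the same handling.

I would read the result as a real reduction in CTCF's spatial association with SC-35 speckles 24 hours after peroxide addition, most likely through redistribution within the nucleus. Modifications might well cause that movement, but masking is an unlikely explanation for it. Report the fall from 0.6 to 0.3 as reduced co-localization at Airyscan resolution, without equating it to a loss of half the molecules or to a change in direct binding.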